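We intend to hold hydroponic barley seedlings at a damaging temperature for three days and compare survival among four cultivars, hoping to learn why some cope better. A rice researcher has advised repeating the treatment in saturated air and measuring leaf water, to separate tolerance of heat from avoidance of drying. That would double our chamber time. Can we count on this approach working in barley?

You cannot count on it yet, because the effect is not established in barley. In hydroponic Zhonghua 11 rice held for days at 42°C, saturated air improves survival and narrows a water-conserving mutant's advantage, without removing it entirely. A small pilot will decide whether you need the doubled design.

The reasoning starts with evaporation. The air's drying power is its vapor pressure deficit, which equals saturation vapor pressure × (1 − relative humidity/100). Saturation pressure is about 3.8 kPa at 28°C and 8.2 kPa at 42°C, so at 65% humidity the deficit climbs from about 1.3 to 2.9 kPa. Whenever a shoot loses water faster than its roots supply it, it dehydrates, however full the container. A death count can thus reflect both heating and drying. Saturating the air removes most of the drying, but it also reduces evaporative cooling, so survival could move either way.

1. Control and record humidity in every run.
2. Heat replicate groups of barley at 65% and near saturation, at the same air temperature. Replenish the solution daily, and log leaf and solution temperatures.
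3. Choose a duration that kills some plants but not all, and score survival after a fixed recovery period, such as ten days.
4. Sample leaves from spare plants through 36 hours. Weigh them fresh, soak them overnight for turgid weight, then dry and reweigh them. Relative water content is 100 × (fresh − dry)/(turgid − dry).
5. Compare survival between the two humidities.

If survival is similar, run the four cultivars at one controlled, recorded humidity. If it differs in either direction, run all four at both, and credit water retention where a cultivar stays better hydrated and its lead shrinks in humid air while survival remains below the ceiling.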